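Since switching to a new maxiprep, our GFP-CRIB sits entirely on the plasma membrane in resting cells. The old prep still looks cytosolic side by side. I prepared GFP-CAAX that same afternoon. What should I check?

Your new maxiprep is most likely GFP-CAAX, through a swapped tube, culture or label. Complete membrane localisation at rest is just what CAAX gives, and the normal old prep clears your cells and imaging.

1. Send both new preps and the old CRIB for whole-plasmid sequencing. For Sanger, read across the insert and the 3' end of GFP, since a read within GFP won't distinguish them.

2. For an answer today, digest about 500 ng of each with enzymes that distinguish the maps, or PCR across the insert. Use a 1.5 to 2% gel if the diagnostic fragments are small.

3. Transfect the tube labelled GFP-CAAX. If it looks cytosolic, you almost certainly have a straight swap. If both label the membrane, you may have grown CAAX twice or mixed the preps. Extra bands or mixed reads would point to a mixture.

4. If the new prep proves to be pure, correct CRIB, remeasure its concentration, compare cells of equal brightness, and remake it endotoxin-free if the difference persists.

A sequence-confirmed swap only needs relabelling. Otherwise, retransform from the old CRIB prep, pick a single colony and verify it before scaling up. Hold back both new tubes and any glycerol stocks from those cultures until you know, and warn anyone who has taken an aliquot.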